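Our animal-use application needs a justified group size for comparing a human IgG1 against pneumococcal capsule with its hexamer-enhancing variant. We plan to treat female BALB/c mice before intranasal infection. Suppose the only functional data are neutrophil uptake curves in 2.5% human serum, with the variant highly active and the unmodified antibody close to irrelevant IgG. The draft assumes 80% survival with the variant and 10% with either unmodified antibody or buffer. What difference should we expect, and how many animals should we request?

A quick calculation would give the unmodified antibody the same survival as buffer and could request far too few mice. Near inactivity in dilute human serum does not establish inactivity in mice. For the pneumococcal antibody Dob1, the parent protects, and roughly triple the dose can match its hexamer-enhancing mutant. Our pair may differ, but we will allow for a modest advantage.

1. We will retain human serum for selection and confirm the ranking in 5% normal serum.

2. Before submitting numbers, we will titrate both antibodies against the challenge strain in human and recipient-mouse serum, at 2.5% and one higher concentration. All wells will use the same human neutrophils, with no-antibody, irrelevant-IgG and heat-inactivated controls. We will compare raw fluorescence and verify mouse complement activity if all mouse-serum wells are negative.

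3. If either mouse serum or extra serum brings the curves closer, we will assume a smaller survival difference. We will not convert fluorescence into survival or eliminate a candidate, since mouse serum is not a proven better predictor.

4. For 80% power at a two-sided 5% level, we will approximate the group size as n = 7.84 × 2p(1 − p)/d², where p is the mean of the two survival proportions and d is their difference. The draft's assumptions give about 8 mice per group. If the parent instead allowed 50% survival, we would need about 40. Both figures are planning scenarios, and they show how heavily the answer depends on the parent.

5. Whatever the titration shows, we will include buffer, variant at 100 µg, and parent at 100 and 300 µg, injected intraperitoneally 3 hours before infection. We will record 24-hour bacteremia and 7-day survival. The higher dose will give only a rough potency ratio.

We will request four groups, sized for the smallest equal-dose difference worth detecting against a partly protective parent.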